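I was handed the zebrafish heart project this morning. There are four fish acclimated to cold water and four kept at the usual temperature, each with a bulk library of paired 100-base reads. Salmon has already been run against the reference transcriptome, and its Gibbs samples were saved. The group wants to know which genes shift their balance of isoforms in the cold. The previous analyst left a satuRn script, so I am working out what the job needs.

Ordinarily I would run that script, but satuRn detects little with three to five replicates. Reads shared between isoforms also inflate count variance. I will import with catchSalmon and give `catch$counts / catch$annotation$Overdispersion` to diffSplice in edgeR 4.6 or later, gaining power while controlling false discoveries. Division helps limma and DEXSeq too, but barely helps DRIMSeq and worsens satuRn's rankings, so any satuRn run gets raw estimates. Since other labs report mixed results, I will check that dividing brings ambiguous transcripts back to the trend of biological variation against abundance.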